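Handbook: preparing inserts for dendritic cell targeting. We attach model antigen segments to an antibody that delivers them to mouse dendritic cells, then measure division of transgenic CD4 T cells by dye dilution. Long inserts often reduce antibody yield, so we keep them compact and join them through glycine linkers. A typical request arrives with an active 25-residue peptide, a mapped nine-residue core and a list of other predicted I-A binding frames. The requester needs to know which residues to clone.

1. Call the first core residue P1. If it is residue n, begin the native insert at n − 4, called P-4. Stopping at P-2 keeps the conserved backbone hydrogen bonds, but the two residues beyond can add severalfold to potency.
2. Put the linker outside that flank. Glycines supply length without the native side chains, and a truncation penalty can persist inside a carrier protein.
3. Keep the flank even if another frame starts within it, since cutting may cost more than competition does. Remove that anchor only if removal improves activity or you need a single register.
4. Leave the core unchanged, because stronger anchors can impair recognition.
5. Before scaling up, compare the full segment with P-4, P-3 and P-2 inserts, plus one with glycines at P-4 and P-3. Hold the C-terminal end and junctions constant.
6. Titrate together and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Shorten only if EC50 and maximum survive repeated testing. The P-4 default rests mainly on one epitope and one allele, so yours may tolerate less.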